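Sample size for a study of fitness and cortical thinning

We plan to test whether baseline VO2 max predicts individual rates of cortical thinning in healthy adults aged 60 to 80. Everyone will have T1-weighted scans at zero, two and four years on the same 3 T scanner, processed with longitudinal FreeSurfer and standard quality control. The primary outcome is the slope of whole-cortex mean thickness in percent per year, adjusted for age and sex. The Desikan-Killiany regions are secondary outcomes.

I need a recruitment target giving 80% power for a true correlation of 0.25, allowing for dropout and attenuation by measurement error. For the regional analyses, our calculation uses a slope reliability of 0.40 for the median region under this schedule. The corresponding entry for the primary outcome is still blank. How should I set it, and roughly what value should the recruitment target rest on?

Averaging over the cortex cancels only the errors that differ from place to place. Local surface misplacement will shrink considerably, but head motion, hydration, positioning and changes in image contrast can shift thickness across much of the cortex in one session. Those errors pass straight into the mean and then into the slope. Using one scanner removes differences between machines, and longitudinal FreeSurfer reduces processing noise, but neither removes these session effects.

Averaging also discards some signal, since regional differences in true thinning cancel too. Reliability depends on how much people differ in their true global rate, and that spread may be small in healthy adults. So I would not assume that the whole-cortex value rises to 0.8 or 0.9. Nor would I borrow the test-retest reliability of thickness itself, which benefits from large, stable differences between people.

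With scans at zero, two and four years, the slope's error variance is the single-scan error variance divided by eight. Reliability is true slope variance divided by the sum of true and error variances. Purely for illustration, if true slopes have a standard deviation of 0.3% per year, a scan error of 0.7% gives a reliability near 0.60, while 1% gives about 0.42. Modest shared error is enough to erase the apparent advantage over a region.

The consequences are large. At a reliability of 0.80, your true correlation of 0.25 becomes about 0.22 and needs roughly 155 completers at a two-sided alpha of 0.05. At 0.40, it becomes 0.16 and needs about 315. Planning for the first when the second holds leaves about 50% power. These figures treat 0.25 as the correlation after adjustment for age and sex, and VO2 max as accurately measured.

I would enter 0.40 and recruit about 420, assuming 25% total dropout. I am confident that averaging alone cannot justify a high value, but less sure of the exact figure, which may prove conservative. Before fixing the budget, estimate whole-cortex slope and residual variances directly from comparable longitudinal scans, ideally those behind your regional figure, and lower the target only if they support it.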